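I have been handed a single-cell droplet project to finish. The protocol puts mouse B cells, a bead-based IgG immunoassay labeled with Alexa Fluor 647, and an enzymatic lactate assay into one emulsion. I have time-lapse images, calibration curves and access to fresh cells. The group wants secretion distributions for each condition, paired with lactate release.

My instinct is that a sealed droplet keeps its fluorescence and merely redistributes it. But B cells plus lactate reagents can destroy this dye's signal, and my calibrations contained no cells. I need live cells with and without those reagents, especially from the most activated condition.

Ratios could hide the problem, so I will follow total droplet brightness every ten minutes. My score will be the drop from the first reading to the lowest later one, as a percentage of the first. Occupied reagent-free droplets will set the limit, at their median plus three standard deviations.

Could anything else explain a drop? I will examine tracking, stitching, empty neighbors and cell-free mix containing lactate. I will also try about 10 mM N-acetylcysteine, preincubated for 30 minutes and included in the droplets, purely to diagnose oxidation.

Cells over the limit get counted and labeled unmeasurable for IgG. Losing them would tilt my sample toward low lactate, so I must compare the remainder's secretion with the reagent-free run. If many fade, that run provides my IgG distributions.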